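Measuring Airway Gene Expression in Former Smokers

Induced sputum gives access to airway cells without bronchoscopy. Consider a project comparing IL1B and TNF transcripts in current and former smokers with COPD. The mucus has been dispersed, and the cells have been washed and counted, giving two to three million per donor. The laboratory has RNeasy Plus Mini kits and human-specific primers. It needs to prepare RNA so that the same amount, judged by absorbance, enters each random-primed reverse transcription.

A hasty extraction would overstate the RNA concentration, because bacterial DNA also contributes to absorbance. Tough sputum bacteria probably survive lysis buffer and shredder columns, while the gDNA eliminator captures only released DNA. Each reaction then receives less RNA than intended, however specific the primers. Repeated DNase digestion can clear the DNA, but it degrades RNA.

The remedy is to break the bacteria before removing DNA. Suspend about one million cells in 350–600 µL of Buffer RLT Plus, allowing for liquid retained by the beads. **Vortex for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads.** Centrifuge at 12,000 × g for 1 minute, pass the supernatant through the gDNA eliminator column, and purify the flow-through without DNase. Both the small beads and that column are needed.

The supporting evidence is limited and comes from stable COPD, so process a few split samples with and without beads. Test the RNA, without reverse transcription, by PCR with universal bacterial primers. Include a no-template control, since some polymerases contain bacterial DNA.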